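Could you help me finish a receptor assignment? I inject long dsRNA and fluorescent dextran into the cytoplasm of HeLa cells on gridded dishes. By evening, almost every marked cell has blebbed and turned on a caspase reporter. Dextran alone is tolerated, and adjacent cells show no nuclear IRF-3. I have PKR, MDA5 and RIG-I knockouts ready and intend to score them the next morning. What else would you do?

Add TRIF knockouts and PKR/TRIF double knockouts. Your quiet neighbours argue against leakage, but injected cells can still signal from their own endosomes. That signal barely kills until PKR arrests translation and cFLIP, the brake on caspase 8, decays. Your present panel would credit PKR with everything.

Track cells from 3 to 24 hours, because morning scoring can miss delayed death. Expect partial protection without TRIF and essentially complete protection without both. Separately, block acidification with 20 mM ammonium chloride for six hours before injecting, checking that stress granules still report PKR activity.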